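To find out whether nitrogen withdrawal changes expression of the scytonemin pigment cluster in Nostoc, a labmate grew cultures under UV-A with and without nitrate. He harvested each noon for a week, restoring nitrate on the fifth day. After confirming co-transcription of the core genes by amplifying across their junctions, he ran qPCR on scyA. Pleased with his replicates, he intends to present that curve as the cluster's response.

A qPCR signal comes from one short stretch of RNA, whose abundance reflects how fast that stretch is made and destroyed. Starvation might activate an internal promoter, cut transcripts short or destabilize one segment. Neighboring genes can therefore decline, increase or stay put together. Junction products exclude none of this, and close replicates establish only precision. His curve describes scyA.

The essential repair is to return to the cDNA with an assay for every cluster gene, including those for tailoring and regulation, across starvation and recovery. He should also measure scytonemin per cell and a stress indicator such as phycocyanin, remembering that physiology may run about a day behind RNA.

With near-perfect efficiencies, he can subtract mean reference Cq from each target Cq, then subtract the starved value from the control value to get log2 fold change. If two genes seem to part ways, he should test whether their Cq difference shifts with starvation, which removes reference error, and confirm with second amplicons. Evidence for such splits is limited, so scyA may yet prove a good marker, but this comparison has to come first.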